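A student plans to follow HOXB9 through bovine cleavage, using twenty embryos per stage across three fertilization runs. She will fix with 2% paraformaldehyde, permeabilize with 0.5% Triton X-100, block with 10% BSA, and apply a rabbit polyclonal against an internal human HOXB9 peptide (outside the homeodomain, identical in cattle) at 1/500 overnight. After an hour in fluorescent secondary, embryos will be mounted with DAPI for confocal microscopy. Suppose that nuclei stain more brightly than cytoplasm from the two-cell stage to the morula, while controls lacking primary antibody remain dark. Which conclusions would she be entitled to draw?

The stained embryos differ from the dark controls by everything in the primary antibody preparation. Autofluorescence and secondary antibody binding are common to both and are therefore accounted for, but unwanted binding by the rabbit antibodies occurs only in the stained group and does not cancel.

The obvious candidates are HOXA9, HOXC9 and HOXD9, which would also be nuclear. To explain the pattern, one would have to share an epitope and supply much of the signal. These proteins are most alike in the homeodomain, which the peptide avoids, so substantial cross-reaction is unlikely unless an alignment reveals a conserved stretch. Identity with the cattle sequence also makes recognition of bovine HOXB9 likely. Binding to an unrelated protein remains untested, although nothing here points to it.

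Nucleus and cytoplasm also differ in more than antigen content. Bovine cytoplasm is rich in lipid droplets and vesicles that exclude soluble protein and lower its average brightness. This could produce a slight nuclear excess, but hardly a strong one, and comparison with droplet-free cytoplasm in the same optical section largely removes the problem. Attenuation with depth roughly cancels in that local comparison, though it need not cancel between stages with different cell sizes and packing.

She can therefore conclude that HOXB9 immunoreactivity is present and enriched in nuclei from the two-cell stage to the morula, most likely reflecting nuclear HOXB9. Signal before major genome activation, at eight to sixteen cells, is consistent with maternal protein or RNA. Agreement with an antibody against another epitope, or loss of signal after effective knockdown, would make the identification firm. The images alone do not establish transcriptional activity, a developmental requirement or changes in total amount between stages.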